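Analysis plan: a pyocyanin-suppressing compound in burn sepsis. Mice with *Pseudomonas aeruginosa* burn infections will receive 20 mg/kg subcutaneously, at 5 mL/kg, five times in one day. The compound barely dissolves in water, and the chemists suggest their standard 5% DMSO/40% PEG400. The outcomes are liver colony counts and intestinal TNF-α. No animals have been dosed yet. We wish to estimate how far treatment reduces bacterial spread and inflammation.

Each count and cytokine value will reflect the infection, the drug and the liquid carrying it. The suggested PEG400 concentration stops this organism growing in culture, and the mixture can lower organ burden and inflammation from a remote site. Comparison with saline would then exaggerate the drug's benefit, while comparison with vehicle could conceal it.

We will therefore select for biological inactivity first. We will prepare 4 mg/mL compound in 15% w/v aqueous sulfobutylether-β-cyclodextrin, checking pH, tonicity, content and stability and sterile-filtering once clear. Our fallback is a carboxymethylcellulose suspension, never given intravenously.

Neither alternative is proven inert here. After growth curves at equal nutrient levels, infected mice will receive vehicle or equal-volume saline on the full schedule. We will accept a vehicle only if its shift in each outcome is small against the anticipated benefit.

The main experiment will report drug minus vehicle, and vehicle minus saline, on log-transformed outcomes with 95% confidence intervals. If DMSO or PEG proves unavoidable, we will minimize cumulative exposure and enlarge groups for the smaller remaining effect.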